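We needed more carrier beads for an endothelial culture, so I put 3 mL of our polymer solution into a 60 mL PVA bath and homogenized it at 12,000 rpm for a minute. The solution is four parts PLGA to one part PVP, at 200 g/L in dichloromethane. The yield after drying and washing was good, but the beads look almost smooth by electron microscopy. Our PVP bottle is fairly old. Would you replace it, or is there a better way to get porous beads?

The oil volume is a likelier cause than the bottle. Three milliliters in 60 mL is 5% v/v, and your blend tends to lose its pores from about 3% upward. Micron-scale pores belong to a narrow range near 2–2.5%.

Remake the beads with 1.2 mL of solution in 60 mL of 0.5% PVA. Alongside that batch, run 0.9, 1.5 and 1.8 mL, leaving everything else unchanged. This bracket is worth the effort because the range is not well established across formulations. After evaporation, freeze-drying and washing, check by FTIR that the PVP is gone, measure pores on several beads per batch, and keep the best volume.

Do not go all the way down to 0.6 mL to stay under dichloromethane's solubility of roughly 1–1.5%. The best ratio sits a little above saturation, and 1% gives submicron pores.

Each 1.2 mL batch contains just 192 mg of PLGA, so make several identical batches and pool them to supply your culture.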